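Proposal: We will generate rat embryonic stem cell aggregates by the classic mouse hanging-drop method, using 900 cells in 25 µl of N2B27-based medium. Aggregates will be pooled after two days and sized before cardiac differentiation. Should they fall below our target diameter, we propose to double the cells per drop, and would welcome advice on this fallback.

Review: The fallback treats input per container as a control on the size of one product. That relationship is inherited from a method run under other conditions. Wherever components assemble themselves, changed conditions may alter how many products form, so small size needn't mean too little material.

The classic method uses serum, which this proposal omits. If the rat cells form four equal aggregates in a drop, each will have only 63% of the expected diameter, with no cells missing. The authors might diagnose poor growth, and doubling the input might simply give more aggregates.

Mouse embryonic stem cells do typically form multiple, unequal aggregates in N2B27 drops of 800–1,000 cells, while forming one in drops with serum and LIF or in round-bottomed wells with N2B27. The evidence is limited and the cause unidentified, so rat cells need their own pilot.

I recommend photographing about ten intact drops shortly before pooling, and recording every aggregate, however small. If each drop holds one, raising the input is reasonable. If there are several, the fallback should be non-adherent, round-bottomed 96-well plates, seeded over a range of counted inputs and checked at 48 hours for one aggregate per well.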